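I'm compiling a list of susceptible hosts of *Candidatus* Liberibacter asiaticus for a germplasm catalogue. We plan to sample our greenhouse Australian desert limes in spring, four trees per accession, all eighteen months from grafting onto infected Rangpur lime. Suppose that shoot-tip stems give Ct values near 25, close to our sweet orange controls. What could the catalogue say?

**Best answer:** You would be describing one organism while it is plumbed into another that is full of your target. Under those conditions, possession is weak evidence of production. In single-cell secretion assays, for instance, antibody released by one cell can settle on the particle holding another, making a non-secretor appear productive.

Your Rangpur lime probably sends bacteria up the phloem, and qPCR registers them whether or not they survive. You might therefore list a valuable resistant accession as susceptible. Distance and strength won't rescue the inference: in some desert lime hybrids, even apical stems occasionally approach control Ct values while leaves remain negative and budwood passes on nothing.

Write "bacterial DNA in stems, susceptibility unresolved". To go further, follow midribs and flush, ideally for two years, graft apical budwood onto healthy sweet orange for leaf testing at 12 and 24 months, and finish by testing regrowth 30 days after hard pruning. Enter "susceptible" for reproducible leaf infection or transmission comparable to controls. If only the controls turn positive, enter "apparently resistant, with bacterial DNA in stems".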